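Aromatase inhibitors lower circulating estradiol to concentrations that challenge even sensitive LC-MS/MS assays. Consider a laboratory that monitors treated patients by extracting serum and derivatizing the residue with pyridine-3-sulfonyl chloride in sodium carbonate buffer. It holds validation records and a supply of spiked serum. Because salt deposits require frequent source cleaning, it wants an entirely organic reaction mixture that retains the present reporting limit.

The conventional substitute is 4-dimethylaminopyridine (DMAP), but it can be expected to deliver only about two-fifths of the carbonate yield with this reagent, or roughly two-thirds with dansyl chloride. At constant noise, the former raises the quantification limit about 2.5-fold.

Quinuclidine is preferable because it performs about as well as carbonate with both reagents, possibly because it deprotonates the phenol more readily than DMAP does. The preference is specific to the reagent, as either amine serves with the activated aryl fluoride MPDNP-F.

Treat the dried extract with the sulfonyl chloride and quinuclidine free base in acetonitrile. Provide enough base for the liberated HCl, plus another equivalent if the reagent is a hydrochloride. Begin at 60 °C for 15 minutes, conditions borrowed from dansylation, and adjust time and base concentration until the signal levels off.

Since the supporting evidence is narrow, prepare a carbonate reference containing equal estradiol and desalt both preparations identically. Relative yield is 100 × (absolute product area with quinuclidine)/(absolute product area with carbonate), and should approach 100%.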